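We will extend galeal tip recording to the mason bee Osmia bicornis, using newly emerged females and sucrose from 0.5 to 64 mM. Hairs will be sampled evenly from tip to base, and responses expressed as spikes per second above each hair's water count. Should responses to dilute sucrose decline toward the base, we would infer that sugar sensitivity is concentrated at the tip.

This inference requires the control's activity to persist unchanged during treatment. If treatment displaces it, the correction overshoots. Work on the methylating enzyme EZH2 offers a warning: cells without it keep more methylation than cells given an inactive form, perhaps because a relative compensates until displaced, and subtracting their signal can reduce a working variant to zero.

Your water counts could overshoot similarly. In Bombus terrestris, hairs 4–6 from the tip fire more to water than hairs 1–3. Those spikes cannot be separated from the sugar neuron's, and solutes suppress them. If Osmia shares this pattern, you could obtain your gradient from identical sugar neurons.

Please begin by mapping water responses along the galea. Then run a nonstimulating sugar, such as lactose once you have confirmed it is one for Osmia. Falling counts would show that neither blank subtraction nor an additive position term is valid. In that event, withhold the gradient claim and take thresholds from the same preselected quiet hairs in every female, as one should from hairs 1–3 in the bumblebee.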